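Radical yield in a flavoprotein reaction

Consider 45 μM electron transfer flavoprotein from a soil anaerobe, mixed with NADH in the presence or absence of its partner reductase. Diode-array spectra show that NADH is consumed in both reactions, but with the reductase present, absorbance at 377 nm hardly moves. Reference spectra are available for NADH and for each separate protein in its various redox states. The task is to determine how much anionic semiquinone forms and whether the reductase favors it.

Ordinarily one fits the data to the reference spectra, but this assumes that binding leaves them unchanged. Fitting handles NADH consumption and hydroquinone formation, yet undercounts a semiquinone whose absorbance falls on binding, even as its yield rises. The error is ΔA/(Δε × path length). For a semiquinone-minus-oxidized Δε of 6 mM⁻¹ cm⁻¹, losing 0.03 absorbance over 1 cm hides 5 μM.

To measure the optical effect, titrate the flavoprotein anaerobically with dithionite to its maximum at 377 nm. Add reductase at working concentrations without further reductant, and compare with the dilution-corrected sum of the separate spectra. Check that the reductase stays oxidized, and verify by electron paramagnetic resonance (EPR) that no radical disappears.

To obtain the yield, freeze resting protein and matched endpoints with and without reductase. Convert their EPR double integrals using standards of known spin concentration, all recorded under identical, nonsaturating conditions. Base the comparison on these counts, which give amounts but no rates.

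Evidence for this masking comes from a single protein pair, so determine the size and direction of both effects for each new system.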